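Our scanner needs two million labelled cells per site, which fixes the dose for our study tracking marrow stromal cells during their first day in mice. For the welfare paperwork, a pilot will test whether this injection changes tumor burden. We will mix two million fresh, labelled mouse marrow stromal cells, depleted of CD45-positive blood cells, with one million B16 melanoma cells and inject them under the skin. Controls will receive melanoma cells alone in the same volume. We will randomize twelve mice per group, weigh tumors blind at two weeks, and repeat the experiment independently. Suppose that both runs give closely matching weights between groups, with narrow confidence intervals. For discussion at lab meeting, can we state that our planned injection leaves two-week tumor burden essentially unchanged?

Two million stromal cells is a heavy dose, twice the number of melanoma cells, and a dense deposit could behave differently from a small one. Oxygen reaches only about 0.1 to 0.2 millimetres into tissue, while this many cells would pack into a ball a couple of millimetres wide. Many might die early, before giving the tumor much support. That would undermine a general claim that stromal cells do not affect melanoma. But the scanner fixes this dose, so any such death is part of the very injection being assessed. The same goes for the label and the CD45 depletion.

Could the added cells contribute enough weight to disguise a smaller tumor? At two to four picolitres each, they total about four to eight milligrams. B16 tumors from this inoculum typically weigh hundreds of milligrams or more by two weeks, so the added material amounts to a few percent at most.

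I also wonder whether a million melanoma cells grow so readily that they leave little room for an effect. Help with establishment might matter more with a marginal inoculum, but the welfare question concerns this one. Weight should still respond to sustained changes in growth. With a doubling time near two days, there are about seven doublings, and a ten percent faster rate would give roughly 60 percent more mass. Even if growth slows late, the final burden is what the statement describes.

Chance agreement is the remaining concern. If weights vary by 30 percent among mice, 24 per group across both runs gives an interval of roughly 17 percent either way on the difference. The stipulated narrow intervals directly exclude a large effect, and randomization, blind weighing and independent repetition make a hidden bias unlikely.

Given those results, I would be comfortable telling the lab meeting that the planned injection leaves two-week tumor burden essentially unchanged in this model. The pilot supports that statement as designed.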